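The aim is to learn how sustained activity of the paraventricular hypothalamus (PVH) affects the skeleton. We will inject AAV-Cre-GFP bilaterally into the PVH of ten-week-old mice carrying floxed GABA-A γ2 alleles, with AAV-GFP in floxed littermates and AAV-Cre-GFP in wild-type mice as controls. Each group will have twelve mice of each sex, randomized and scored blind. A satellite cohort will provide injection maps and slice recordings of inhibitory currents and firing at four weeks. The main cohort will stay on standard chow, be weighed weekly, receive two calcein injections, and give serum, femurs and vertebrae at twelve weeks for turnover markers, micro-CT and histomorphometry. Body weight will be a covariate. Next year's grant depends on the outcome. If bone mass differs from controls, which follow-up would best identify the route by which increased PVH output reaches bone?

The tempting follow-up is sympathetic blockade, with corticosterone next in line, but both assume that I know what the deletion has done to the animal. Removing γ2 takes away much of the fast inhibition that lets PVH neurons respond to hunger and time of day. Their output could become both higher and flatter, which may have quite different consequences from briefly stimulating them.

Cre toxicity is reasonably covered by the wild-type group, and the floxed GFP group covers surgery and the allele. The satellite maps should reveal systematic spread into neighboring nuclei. None of these checks tells me what three months without normal inhibition does to the cells themselves. Could the treatment destroy what it is meant to activate? Excess excitation can be toxic, although some neurons tolerate it well, so principles alone leave the answer open.

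It took an experiment to find that adult PVH neurons lacking γ2 can look disinhibited early and then die over roughly the second and third months. The extent is poorly quantified, but my bone harvest falls within that period. I could spend the grant tracing increased output from a nucleus that is partly gone.

I will therefore make survival the first follow-up. Brains from the twelve-week mice will be scored blind for neuron number, using Nissl staining so that the count does not depend on the reporter, and an eight-week satellite group will be stained for cleaved caspase-3. If cells are dying, I will repeat the bone experiment using activation that demonstrably spares them before trying to block any route.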